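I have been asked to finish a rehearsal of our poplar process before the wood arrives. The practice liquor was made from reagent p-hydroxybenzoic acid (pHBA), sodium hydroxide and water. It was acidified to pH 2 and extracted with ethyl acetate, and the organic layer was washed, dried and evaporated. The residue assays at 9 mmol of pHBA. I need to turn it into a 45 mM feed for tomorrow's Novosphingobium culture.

Does this need more cleanup? With real biomass liquor, extraction at pH 2 can bring along other acids, so neutralization may take around four ammonium ions per pHBA and leave an inhibitory feed. That is when extraction at pH 5.5 and back-extraction into water pay off. But this liquor was made from reagent pHBA, so it has no biomass acids to contribute. The ordinary workup is right. I will neutralize with about 9 mmol of ammonium hydroxide, make up to 200 mL in medium and feed in the usual steps.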